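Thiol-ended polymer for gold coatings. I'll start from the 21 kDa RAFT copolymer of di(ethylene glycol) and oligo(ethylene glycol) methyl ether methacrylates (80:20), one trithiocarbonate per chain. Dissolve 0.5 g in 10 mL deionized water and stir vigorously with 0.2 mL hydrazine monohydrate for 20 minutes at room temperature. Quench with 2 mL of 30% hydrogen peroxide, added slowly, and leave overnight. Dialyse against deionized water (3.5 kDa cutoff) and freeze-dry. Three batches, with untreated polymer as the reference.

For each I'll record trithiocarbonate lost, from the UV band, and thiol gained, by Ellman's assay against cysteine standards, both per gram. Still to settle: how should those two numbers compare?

Let's start with the bookkeeping. At 21 kDa and one trithiocarbonate per chain, we have about 48 µmol of end groups per gram, or 24 µmol in the flask. Hydrazine, at roughly 4 mmol, is in large excess and should cleave most of them. Each cleavage initially gives one polymer thiol, so we would get a one-to-one match if those thiols survived.

Now we add the quench, which is roughly 20 mmol of peroxide. Even if all the hydrazine reacts, taking two equivalents, we have about 11 mmol left. That is close to 1 M, several hundred times the thiol, and it stays there overnight. The mixture also starts out basic, which favours the readily oxidized thiolate. Could the hindered, tertiary thiol escape? To keep even half, we would need a rate constant below roughly 0.00002 per molar per second, implausibly slow for a thiol under these conditions. Hindrance may limit pairing into disulfides, but peroxide can then carry the sulfur on to sulfinic and sulfonic acids. Ellman's reagent detects none of these, and dialysis won't reverse the oxidation.

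Methacrylate thiol ends can also bite back onto a neighbouring ester to form a thiolactone. That share is harder to predict, but it too removes the UV band without leaving free thiol.

So we should expect trithiocarbonate loss approaching 48 µmol/g, with thiol gain far smaller and probably near the untreated reference. To get free thiol, we should omit the peroxide, cleave under nitrogen, and remove the hydrazine by dialysis in degassed, mildly acidic water. For existing batches, we can reduce with TCEP, remove it completely, and repeat Ellman's assay. Any recovered thiol points to disulfide, which can still bind gold, whereas the sulfur acids will neither reduce back nor anchor well.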